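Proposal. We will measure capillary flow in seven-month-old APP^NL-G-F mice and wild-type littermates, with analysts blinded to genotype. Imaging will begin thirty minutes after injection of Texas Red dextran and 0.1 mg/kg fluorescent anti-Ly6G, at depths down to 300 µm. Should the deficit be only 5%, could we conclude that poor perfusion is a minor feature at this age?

Review. Biased vessel selection during analysis would be the usual objection, but blinding answers it. My concern is that nothing is measured until a probe has contacted the system. Living preparations can change on that contact, however sound the later data look. Electrodes approaching neurons, for example, possibly spill chemicals that suppress synapses, making a circuit seem sparsely wired.

Here the contact is between antibody and the neutrophils that obstruct capillaries. Wild-types have few obstructions to lose, so any relief would narrow the gap and make a substantial deficit seem trivial.

Even without depleting cells, this dose can raise flow selectively in amyloid mice, probably through reduced adhesion. Your 5% would therefore be a probable underestimate. Please report pre-antibody flow as the deficit. Since replication has been uneven, also follow the same vessels after antibody or isotype in both genotypes, and test the genotype-by-treatment interaction.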